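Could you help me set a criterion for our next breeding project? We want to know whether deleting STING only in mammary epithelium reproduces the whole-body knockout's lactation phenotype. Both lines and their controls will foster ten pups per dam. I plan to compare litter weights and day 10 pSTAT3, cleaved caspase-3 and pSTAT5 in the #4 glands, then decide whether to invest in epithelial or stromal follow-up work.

Add thoracic #3 to every dissection, including controls. Whole-body mutants involute there while their #4 markers stay normal, so your two lines could look alike in #4 and differ greatly in #3. Compare each line with its controls at each position, looking for alveolar loss alongside rising pSTAT3 and cleaved caspase-3 and falling pSTAT5. Does regression of #3 account for light pups? Partly, I would guess, though struggling pups could also cause it. Call the phenotype reproduced, and prioritize the epithelium, only if the epithelial knockout matches at both positions and in litter growth.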